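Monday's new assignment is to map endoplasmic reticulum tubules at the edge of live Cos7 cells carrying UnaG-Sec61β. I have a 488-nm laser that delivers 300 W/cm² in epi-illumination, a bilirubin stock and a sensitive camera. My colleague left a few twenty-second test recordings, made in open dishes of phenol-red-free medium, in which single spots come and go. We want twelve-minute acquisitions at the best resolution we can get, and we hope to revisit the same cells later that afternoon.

The decision that matters most is to remove oxygen while supplying bilirubin. My instinct says otherwise, since cells respire and UnaG switches off through photo-oxidation. But blinking carries on with a scavenger, whereas air makes molecules go dark about five times sooner, leaving many undetectable. Twelve minutes of this light is also likely to freeze unprotected cells.

My plan is as follows.

1. I will prepare phenol-red-free, high-glucose DMEM with 2% w/v glucose and 75 mM HEPES at pH 8. The heavy buffering handles acid from the enzyme reaction.
2. At the last moment, I will add glucose oxidase to 560 µg/mL, catalase to 400 µg/mL and bilirubin to 0.3 µM. I need no thiol, ascorbate or ultraviolet activation.
3. I will fill the dish generously and record at 300 W/cm². Exposures above 150 ms should gather about 1,200 photons per event. Faster frames would cost precision, and one-second reconstructions would need high-density analysis.
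4. I will set spot density through bilirubin and light. The on-rate is about 0.12 × bilirubin in µM, and the off-rate about 0.02 × intensity in W/cm², both per second. The lit fraction is therefore 0.036/(0.036 + 6), or 0.6%. If spots overlap, I will lower bilirubin first. Counts that fall by about half and then level off are expected.
5. I will return the cells to growth medium when the recording ends.
6. I will verify the buffer against photon counts from a dish without enzymes. I will also follow lit and unlit cells for several hours, checking internal movement, shape and viability staining, because a frozen cell can look intact.

I expect survival beyond three hours after up to 15 minutes of this light, probably because fewer reactive oxygen species form. That expectation rests on Cos7 cells alone and does not guarantee normal physiology. Any question about oxygen-dependent processes may need another approach.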